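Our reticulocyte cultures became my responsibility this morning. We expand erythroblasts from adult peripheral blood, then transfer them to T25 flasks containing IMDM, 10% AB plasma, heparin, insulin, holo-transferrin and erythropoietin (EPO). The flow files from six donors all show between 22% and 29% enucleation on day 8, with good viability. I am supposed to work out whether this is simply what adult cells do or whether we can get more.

The usual move would be to adjust EPO or plasma, but that leaves the likeliest constraint, IMDM itself, in every flask. Its salts and nutrients differ from blood even with our plasma added. Agreement among donors cannot reassure me, since they all shared that base.

I will try human plasma-like medium (HPLM), where I expect over half the cells to enucleate by day 8, with higher counts as well. It needs only 3 U/mL EPO, 500 µg/mL holo-transferrin and 2% human serum. Just one laboratory's work supports that expectation, so I will run three donors in both bases, with those same supplements, equal seeding and medium changes on days 3 and 6.

On day 8, I will multiply viable cells by the CD235a-positive, DRAQ5-negative fraction and divide by cells seeded. Free nuclei under about 7 µm stay out of the count, and cytospins will check my gate. That yield decides which base we keep. Longer IMDM protocols can enucleate well, so my interim report will specify both medium and day and flag the base as suspect.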